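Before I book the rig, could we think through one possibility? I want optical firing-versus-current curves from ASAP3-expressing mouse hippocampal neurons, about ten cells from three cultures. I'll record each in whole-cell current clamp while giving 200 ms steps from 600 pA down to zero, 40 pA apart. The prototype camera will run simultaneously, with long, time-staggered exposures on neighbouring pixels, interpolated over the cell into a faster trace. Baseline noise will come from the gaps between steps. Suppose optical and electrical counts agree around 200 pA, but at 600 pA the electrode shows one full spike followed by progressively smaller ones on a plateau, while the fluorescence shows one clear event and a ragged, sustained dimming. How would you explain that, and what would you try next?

I'd read that as the neuron entering depolarisation block, with both recordings reporting it. At 600 pA the membrane can't repolarise enough for sodium channels to recover from inactivation, so successive spikes shrink. ASAP3 dims with depolarisation, which makes the plateau a sustained dimming. The first spike stands out, while the smaller ones are blurred by the indicator's kinetics and the long exposures until they merge with shot noise.

Could the staggered sampling be manufacturing spike-like events? Mismatched pixels would also produce ripple between steps, and interpolation errors large enough to mimic spikes should spoil the counts at 200 pA, where the fast transitions are full-sized. Those counts agree, and the electrode independently shows the plateau and shrinking spikes, so the sampling doesn't change my explanation.

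Next I'd overlay the traces and use the steps you already have between 200 and 600 pA to find the spike amplitude at which optical detection fails. I'd detect events against the local plateau level, because a threshold referenced to the gaps could count ordinary noise riding on that dimming as spikes. Then I'd plot both curves, with a fixed electrical spike criterion, and mark where block begins in each cell. Above that point, report plateau fluorescence alongside the counts. Go ahead and book the rig.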